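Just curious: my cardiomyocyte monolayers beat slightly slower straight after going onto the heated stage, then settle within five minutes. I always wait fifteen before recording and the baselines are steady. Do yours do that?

I don't have cultures of my own, but that is normal behaviour. Beat rate is very sensitive to temperature, and a dish cools a little between the incubator and the stage, then takes a few minutes to warm back up. Handling and a brief pH shift in bicarbonate medium can contribute too.

Since yours settle within five minutes and the baselines are steady, fifteen is a comfortable margin and I wouldn't change anything. Just prewarm any solutions you add during a recording, as a cool addition can cause the same dip and look like a drug effect.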